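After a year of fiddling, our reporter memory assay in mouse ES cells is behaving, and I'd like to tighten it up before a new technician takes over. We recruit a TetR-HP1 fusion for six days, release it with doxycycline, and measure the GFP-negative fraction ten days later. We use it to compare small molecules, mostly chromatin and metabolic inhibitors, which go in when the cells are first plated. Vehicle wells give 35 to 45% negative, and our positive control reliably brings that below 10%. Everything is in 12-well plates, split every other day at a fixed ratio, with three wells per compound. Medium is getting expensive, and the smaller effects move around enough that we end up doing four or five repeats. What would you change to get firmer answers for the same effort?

I'd silence one large batch of cells, then divide it and add the compounds with the doxycycline. At present they act during both establishment and memory, so a hit could reflect either. A shared starting population removes that ambiguity, a source of scatter and six days of separate cultures. Measure GFP at release, and check that your positive control still works on this schedule. Keep the original schedule for asking whether hits affect establishment.

Next, reseed a fixed cell number at each split and record the counts. With fixed ratios, compounds that slow growth also change density, and fewer divisions can look like better memory. Counts let you compare effects against doublings and choose doses that barely affect growth.

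Move to 24-well plates, roughly halving medium per well, and use two wells per compound with four to six scattered vehicle wells. Put the savings into a second dose and a fixed four independent runs, since wells within a run are only technical replicates. Compare each compound with its own run's vehicle, treating run as a block in the analysis.

Before the handover, freeze a large bank at one passage, reserve serum and LIF lots, and save a gating template. Write down pass criteria, such as vehicle at 35 to 45% and positive control below 10%, then do one run side by side.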